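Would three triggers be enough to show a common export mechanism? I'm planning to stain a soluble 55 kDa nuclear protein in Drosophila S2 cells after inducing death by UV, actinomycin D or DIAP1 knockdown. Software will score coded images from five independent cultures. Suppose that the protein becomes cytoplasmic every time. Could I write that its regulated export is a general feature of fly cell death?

Best answer: Reviewers often suspect wishful scoring, but automated analysis of coded images should ease that concern.

Notice, however, that you vary the way cells die and never vary the protein. Such a design can't separate something done to your protein from something happening to nuclear proteins at large, since both reproducibly brighten the cytoplasm. Your three positives could be three selective events, three nonspecific ones or a mixture, and your sentence would count them all as regulation. As planned, you could report relocation, with specificity untested.

Mixtures do occur, at least in mammalian cells. Stain only RARγ, and TNF plus Smac mimetic resembles TNF plus cycloheximide and z-VAD. Stain its paralog RARα too, and only the first proves selective. That is reason to check each of your triggers separately.

Choose a paralog with similar size and resting distribution, or an unrelated soluble nuclear protein if the two are likely to be controlled together. Image it under all three triggers, with equivalent staining and timing, before cells fragment. For each protein, subtract background, divide cytoplasmic by total intensity, and compare with untreated cultures, then confirm by fractionation. Write "selective relative to the comparator" where yours moves alone, and "not specific to this protein" where both move.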